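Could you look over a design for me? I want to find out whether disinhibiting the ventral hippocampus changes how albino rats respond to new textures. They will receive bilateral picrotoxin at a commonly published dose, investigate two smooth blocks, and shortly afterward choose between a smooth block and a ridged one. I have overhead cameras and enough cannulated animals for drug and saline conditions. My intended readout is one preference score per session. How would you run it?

I would establish what the dose does to your animals before collecting those scores. Male Lister hooded rats given 100–150 ng per side ventrally spend less time with sample objects. Most can develop wet dog shakes, and around a tenth can have full seizures, even without shock or water restriction. A lone preference score hides all of that. The picture varies from lab to lab, so anticipate it in your strain and look for yourself.

1. Pilot the dose alongside saline. This matters most. Log shakes and convulsions for half an hour, because they arise 5–30 minutes after infusion, when you would ordinarily be testing.

2. From the same sessions, measure sample exploration, line crossings and time at each test block. Calculate (ridged − smooth)/(ridged + smooth).

3. Should signs appear or sampling drop, a reasonable opening move is to reduce the dose and let every rat accumulate the same sampling time. Then repeat the pilot, even at 100 ng.

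4. Read the repeat with care. Poor preference in rats with normal sampling, normal activity and no signs most likely marks a true deficit. Recovered preference leaves your question unanswered.

5. Fix exclusions beforehand. You could, for instance, drop rats that convulse or explore for less than 5 seconds in either 3-minute phase. Rats that merely shake would stay in, so examine whether their scores follow their shake counts.

6. Report signs for all infused animals, and compare raw block times as well as the ratio. You would need electrophysiology to exclude nonconvulsive seizures.

7. If you need to know whether the task requires the hippocampus, include counterbalanced dorsal muscimol. At 500 ng per side, it impairs object preference in Lister hooded males after only a minute's delay.

Book the pilot now, and for as long as signs or low sampling persist, describe any effect as lower novelty preference accompanied by those problems.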